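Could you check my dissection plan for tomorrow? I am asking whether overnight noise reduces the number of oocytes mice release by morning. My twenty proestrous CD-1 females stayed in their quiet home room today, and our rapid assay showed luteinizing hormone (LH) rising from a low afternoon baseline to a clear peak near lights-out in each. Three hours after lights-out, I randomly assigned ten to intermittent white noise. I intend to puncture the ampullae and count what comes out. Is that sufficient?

Yes, counting from the ampullae suits this experiment. It becomes misleading when a treatment given earlier on proestrus might advance ovulation, because oocytes can then move down the oviduct before you look. In that setting, a mouse with flat evening LH and empty ampullae needs a search of both whole oviducts. Your mice had all surged on schedule before the noise began, so it cannot have triggered ovulation ahead of that surge. Oocytes released overnight should still be in the ampullae at the usual collection time.

Proceed as follows.

1. Schedule collection for about 16 to 17 hours after the LH peak. Alternate between noise-exposed and control mice so that neither group is consistently dissected later.

2. Have a colleague code the animals so that you count without knowing their treatment.

3. Remove each oviduct intact, with its ovary and a little uterus, and place it in buffered saline. Hold the tissue by the uterine end to avoid squeezing the ampulla.

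4. Locate the swollen ampulla under the dissecting microscope, puncture it with a fine needle, and let the cumulus mass slide out. Count the oocytes, and note any accidental tear that might have let some escape.

5. Add the left and right counts for each mouse. Keep any zero from undamaged tissue in the dataset.

6. After decoding, confirm that the controls had swollen ampullae containing cumulus-enclosed oocytes. This is your routine check on the collection time.

7. Compare the totals between groups, with one value per mouse, and give the difference with its confidence interval.

Report the outcome as oocytes recovered by the time of collection. A single morning count cannot exclude release later in the day, but you asked how many are released by morning, and your planned dissection answers that question.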